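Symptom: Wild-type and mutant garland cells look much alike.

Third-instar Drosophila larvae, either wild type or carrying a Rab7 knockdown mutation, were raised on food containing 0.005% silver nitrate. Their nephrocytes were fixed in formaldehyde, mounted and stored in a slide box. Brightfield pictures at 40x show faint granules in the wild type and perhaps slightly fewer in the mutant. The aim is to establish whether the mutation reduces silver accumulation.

Likely cause: Silver inclusions that have seen no ultraviolet light can be pale yellow, so even well-loaded cells look nearly empty. Protecting the slides from light preserves this poor contrast.

Remedy: Warm up the mercury lamp and focus on a cluster using transmitted light only. Illuminate it through the DAPI cube and the 40x objective for a timed 10 seconds, which browns the inclusions permanently. Then take a brightfield focus stack, using camera settings fixed on a wild-type cluster already treated this way. Do this once for every cluster of both genotypes, however blank it looks. Leave the attenuation and fluorescence field diaphragm unchanged, and keep exposed areas from overlapping.

Checks: Ten seconds is not a proven optimum. Inspect a spare wild-type cluster before UV and at 5, 10, 20 and 40 cumulative seconds, and use the earliest time at which darkening is complete. Equally exposed cells from silver-free larvae should have no brown granules.

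Interpretation: A mutant that stays sparse beside a clearly granular wild type has a plausible accumulation defect. Shade alone is not a validated measure of silver content.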